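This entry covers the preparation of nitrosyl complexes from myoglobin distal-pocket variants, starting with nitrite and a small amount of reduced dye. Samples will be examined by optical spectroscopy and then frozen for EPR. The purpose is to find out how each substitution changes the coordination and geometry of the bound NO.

1. Test whether an NO donor improves the yield before committing concentrated protein. In a cytochrome c nitrite reductase variant with scarce reductant, donor plus another hour gives two to three times the EPR signal of freezing at 30 minutes. Whether myoglobin benefits is an open question.
2. Load two capped anaerobic 1 mm cuvettes with 10 µM protein, 2 mM nitrite and 20 µM reduced indigo tetrasulfonate. This scale conserves protein.
3. After 30 minutes, add the donor DEANO to 300 µM in one, and an equal volume of its solvent to the other. The control separates the donor's effect from that of waiting.
4. Scan both for an hour, subtracting dye and nitrite contributions. Use myoglobin nitrosyl reference spectra, because band positions depend on the protein. Donor-treated product cannot be assumed to come from nitrite.
5. If DEANO clearly increases the nitrosyl, scale up with it and freeze at the plateau. If it does not, omit it and tune the incubation time or amount of weak reductant first.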